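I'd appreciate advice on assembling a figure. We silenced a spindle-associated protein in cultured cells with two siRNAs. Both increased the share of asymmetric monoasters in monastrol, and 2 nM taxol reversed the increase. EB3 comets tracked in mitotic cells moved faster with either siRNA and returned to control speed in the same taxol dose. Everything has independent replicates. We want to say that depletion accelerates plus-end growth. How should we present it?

Your statement is supported, so go ahead. Aster shape causes trouble when it is the only basis for deciding direction, because taxol-reversible asymmetry can appear after loss of either a helper or an inhibitor of assembly. You have tracked EB3 in mitotic cells, which measures the very speed you are describing.

Lead with the comet data. Average the tracks within each cell, show the cells grouped by replicate, and compare conditions using the independent experiments as your units. Display both siRNAs, with and without taxol.

Put the percentage of asymmetric asters in the next panel, with conditions in the same order and representative images alongside. Interpret it in the ordinary way, as supporting evidence. The match between asymmetry and speed varies among laboratories, so check in your existing replicates that the two move together.

The text can read: "Depletion increased mitotic plus-end growth speed and monoaster asymmetry, and low-dose taxol reversed both effects." You need no regrowth or purified-protein experiments to make that claim.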